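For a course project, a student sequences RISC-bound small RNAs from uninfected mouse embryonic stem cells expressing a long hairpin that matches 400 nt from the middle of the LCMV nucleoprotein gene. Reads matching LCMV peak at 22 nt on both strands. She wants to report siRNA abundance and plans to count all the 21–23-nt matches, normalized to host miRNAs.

During LCMV infection, viral 5′ ends yield apparently Dicer-independent RNAs with a non-templated G, which copurify with RISC and spread from 20 nt into the siRNA range.

**1. When do these need a separate tally?** They need one in infected material, where soft-clipped alignment distinguishes them from other terminal reads.

**2. Could they occur here?** No. The cells are uninfected, and the hairpin contains no viral terminus.

**3. What should she calculate?** She should proceed as planned, using 1,000,000 × all matching 21–23-nt reads ÷ host miRNA reads.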